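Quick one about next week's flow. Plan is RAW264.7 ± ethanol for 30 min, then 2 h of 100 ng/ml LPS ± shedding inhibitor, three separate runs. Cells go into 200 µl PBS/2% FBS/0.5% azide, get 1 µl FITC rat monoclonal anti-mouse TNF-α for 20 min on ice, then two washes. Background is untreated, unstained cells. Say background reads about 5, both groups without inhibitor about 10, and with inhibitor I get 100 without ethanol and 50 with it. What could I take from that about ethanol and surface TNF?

A macrophage meeting LPS begins making TNF within tens of minutes and delivers it to the surface as a membrane precursor, where ADAM17 quickly cleaves it. Little remains at any moment. With shedding inhibited, the precursor accumulates, so the two-hour signal reflects delivery minus internalisation and residual cleavage.

The same cell carries Fc receptors that could capture the rat antibody, which an unstained background cannot reveal. However, the stained, LPS-treated cells without inhibitor have those receptors too and read only 10. Nonspecific binding therefore contributes at most about 5 units there. To explain the result, the inhibitor would have to raise that binding roughly twentyfold, and ethanol would have to halve it, which is implausible. It does mean that the step from 5 to 10 cannot confidently be called TNF.

At harvest, the cell leaves the inhibitor behind, and a reversible block could lift. A warm wait might allow substantial shedding, and azide would not directly stop the protease. On ice, however, cleavage and internalisation are slow, so 20 minutes of staining and cold washes should preserve the difference. Prompt chilling and reading are sufficient, and inhibitor in the buffer is cheap insurance.

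These numbers would show that ethanol roughly halves the surface TNF that accumulates on LPS-stimulated cells when shedding is blocked: 45 versus 95 above unstained background, or 40 versus 90 above the no-inhibitor groups. In viable cells, the likeliest explanation is that less TNF is made or delivered to the membrane, rather than that more is shed. The data would not separate synthesis from trafficking or turnover. The matching readings of 10 are too near the floor to show that ethanol has no effect when shedding is active, and measuring TNF in those supernatants would show whether release falls too.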